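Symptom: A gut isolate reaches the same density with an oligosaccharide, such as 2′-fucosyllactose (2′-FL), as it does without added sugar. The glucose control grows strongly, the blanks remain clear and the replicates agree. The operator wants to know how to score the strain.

Possible cause: The basal medium may conceal use. Clostridia can ignore 2′-FL, to judge by growth, in Reinforced Clostridial Medium and still consume it in yeast-Casitone. Glucose needs different machinery and cannot rule this out. How widely this happens is unknown, so test your strain.

Action: Mark the result undetermined. Repeat for 48 hours with 1% substrate in two media, including yeast-Casitone, each with no-sugar, glucose, uninoculated and known-user controls. Compare growth-curve areas and organic acids with the matching no-sugar culture. Even if growth is flat, examine residual substrate by thin-layer chromatography against standards. Lactose and fucose accumulating together indicate only cleavage of 2′-FL.

If still negative: Look for an intact GH95 fucosidase gene, then check for both a secretion signal and a fucosyllactose transporter. The gene supports trying further media mainly when at least one accompanies it.

Scoring: Substrate loss with extra growth or fermentation in either medium establishes use. Intact substrate across media, with consumption by the known user, means "use not detected". State the conditions either way.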